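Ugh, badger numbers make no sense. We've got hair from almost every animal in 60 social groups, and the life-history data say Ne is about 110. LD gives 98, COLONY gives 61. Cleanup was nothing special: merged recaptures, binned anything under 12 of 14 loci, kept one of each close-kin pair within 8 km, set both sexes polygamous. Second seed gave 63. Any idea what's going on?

My best bet is the 8 km kin filter. Badger territories are often only about 1 km across, so you're removing breeders from other groups along with undispersed young. You'd expect that to raise Ne, but in a near census, wide pruning can lower COLONY's estimate while LD moves less.

That isn't certain for badgers, so restore the relatives and prune at half, one and two territory widths, keeping your other filters. Favour the territory scale if it approaches your 110. Random subsamples of equal size will help show whether sample size alone is responsible. Rerun LD too, excluding alleles below 0.02.

COLONY may also be inventing half-sibs, which is easy with 14 loci and both sexes polygamous. Shuffle alleles among individuals within each locus in your current file and rerun. Getting about 60 again suggests noise. Keep polygamy, use realistic error rates, and compare weak and no sibship priors. Try cubs by cohort with adults as candidate parents (giving annual effective breeders), since aunts and grandparents can pass as half-sibs. If assignments stay weak, report LD alongside the 110.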